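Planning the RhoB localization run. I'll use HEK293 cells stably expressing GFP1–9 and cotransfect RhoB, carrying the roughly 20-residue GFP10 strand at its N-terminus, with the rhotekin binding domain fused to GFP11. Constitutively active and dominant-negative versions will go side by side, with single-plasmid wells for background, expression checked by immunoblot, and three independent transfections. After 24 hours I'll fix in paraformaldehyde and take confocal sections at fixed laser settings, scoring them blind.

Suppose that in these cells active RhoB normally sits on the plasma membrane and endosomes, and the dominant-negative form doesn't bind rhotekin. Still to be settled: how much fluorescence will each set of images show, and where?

I get fluorescence only when GFP10 and GFP11 are held close enough to complete GFP1–9, so my first thought is whether the tag disturbs RhoB targeting. That depends on lipid modification of the C-terminus, which a short N-terminal strand leaves intact. I'd therefore expect normal membrane anchoring, with both strands accessible to cytosolic GFP1–9.

Could overexpression assemble GFP without binding? To erase the contrast, chance encounters would have to rival specific rhotekin binding. The two small strands have very little tendency to assemble unless tethered together, so I'd expect at most a faint signal in the highest expressers, which the dominant-negative wells will reveal.

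I also wonder about assembly being essentially irreversible. The images will show complexes accumulated over the day, and trapping could shift their proportions between compartments. They remain anchored through RhoB, though, so I see little reason for wholesale relocation.

I expect clear green fluorescence in cells cotransfected with constitutively active RhoB, outlining the plasma membrane and marking cytoplasmic endosomal puncta, with nuclei largely dark and brightness varying with expression. The dominant-negative cells should show little or none, close to the single-plasmid background and without a distinct membrane pattern, even though the immunoblot shows the protein is there.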